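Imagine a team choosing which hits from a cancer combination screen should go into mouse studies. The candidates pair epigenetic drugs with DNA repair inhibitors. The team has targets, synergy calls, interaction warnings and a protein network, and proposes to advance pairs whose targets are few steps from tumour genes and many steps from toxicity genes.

Why question this filter?

With kinase inhibitors and taxanes, synergistic unflagged pairs are usually nearer both gene classes than antagonistic flagged pairs. Good hits could be lost here too.

What else is worth calculating?

Walk randomly from pooled targets with restart 0.5, rank non-seed genes, cut at the elbow, and test enrichment. For kinase inhibitors and taxanes, disease and toxicity scores then mostly diverge, apart from cardiotoxicity and neurotoxicity.

Which score should guide selection?

Compare both on held-out flagged and unflagged pairs alike in synergy and class. Retain the step counts if they identify flags reliably and at least as well as enrichment.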